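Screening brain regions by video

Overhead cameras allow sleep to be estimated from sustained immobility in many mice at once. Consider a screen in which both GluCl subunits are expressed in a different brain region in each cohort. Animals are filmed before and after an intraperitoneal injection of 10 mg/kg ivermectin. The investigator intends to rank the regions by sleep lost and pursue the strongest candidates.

Every region could appear to promote sleep in this screen, because that much ivermectin can itself cut NREM and REM sleep and prolong waking. Withhold the ranking and find a dose that silences the cells while leaving EEG-scored sleep intact in surgical controls carrying only the inactive β subunit. Try 5 mg/kg first; halving it may abolish the intended effect. Support for these values is slight, so check each cell type. Then rescreen with vehicle and ivermectin, subtracting the controls' treatment difference from each cohort's and testing the group × treatment interaction.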